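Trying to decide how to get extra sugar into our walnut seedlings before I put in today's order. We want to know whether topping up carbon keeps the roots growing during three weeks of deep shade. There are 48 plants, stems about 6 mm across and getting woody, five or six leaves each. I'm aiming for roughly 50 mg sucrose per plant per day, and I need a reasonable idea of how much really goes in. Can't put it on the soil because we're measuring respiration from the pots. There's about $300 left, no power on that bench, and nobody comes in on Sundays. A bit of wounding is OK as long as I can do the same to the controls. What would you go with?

I'd use a cotton wick threaded through the stem and fed from a small sealed tube. It's cheap, needs no power, suits young woody stems and lets you measure uptake by weighing.

Start with 5% sucrose (about 150 mM), so 1 mL a day delivers your 50 mg. Shade will slow uptake, so try it on a few spare shaded plants for four or five days first. If they take only 0.5 mL, you'll need 10% (about 300 mM), where sugar can crystallize along even a covered wick. Feed that strength through a leaf's central stalk (the rachis): remove all but the two basal leaflets, immerse the cut tip at once and trim 0.5 cm weekly. Pilot this too, since walnut uptake is uncertain and it costs leaf area you can hardly spare.

- Order 60 screw-cap 5 mL tubes, cotton thread, needles, narrow silicone tubing, sealing putty, syringes, 0.22 µm filters and a pin vise with 0.5 to 1 mm bits. That should fit your budget.
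- Drill through the stem a few centimeters above the soil and pull boiled, wet thread through immediately. Run both ends through tubing to the bottom of the reservoir, seal the joints and leave a pinhole vent.
- Replace the filter-sterilized solution Monday, Wednesday and Friday, weighing tubes on and off. A 4 mL fill should cover the weekend. Mount three on dry dowels as evaporation blanks.
- Give controls water by the same route, and shield the soil, since drips would inflate your respiration readings.

Uptake often declines as the wound seals, so allow for a fresh hole about weekly, in controls too. If neither route delivers enough, try a gravity-fed syringe barrel hung about a meter up and connected to a snug stem port, though it is more prone to leaks.

Weighing tells you what entered the stem, and much of that will travel to the leaves first. Save dried roots for sugar and starch analysis to see whether their supply improved.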